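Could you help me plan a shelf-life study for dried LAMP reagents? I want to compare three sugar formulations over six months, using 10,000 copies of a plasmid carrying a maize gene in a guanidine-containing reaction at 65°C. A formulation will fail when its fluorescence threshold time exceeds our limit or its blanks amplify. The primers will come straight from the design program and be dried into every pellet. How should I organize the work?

Screen shorter F1c and B1c stems before you dry any pellets. A primer set that is inherently slow or prone to background could fail all three formulations regardless of storage, and the program's usual 20-22 nt stems are often slower or less clean than trimmed ones.

Take bases off both 5′ ends to make pairs at 18, 16, 14 and 12 nt, concentrating on 12-17 nt stems whose own nearest-neighbor Tm exceeds 45°C. Hold everything else constant. Follow replicate positives and four blanks per pair for 90 minutes, and select the fastest pair with negligible signal in its worst blank. If none is clean, try Tm 35-40°C, which can cost speed, before changing site.

Include the full-length pair throughout. The gain is known from one gene under plasmid and guanidine conditions like yours, but some sets don't benefit. Any later claim about detection limit will need a separate low-copy comparison.

Check your choice against the original in freshly dried pellets, then fix the design. Use one primer lot for all three formulations, and test positives and blanks at baseline and monthly beside a fresh liquid mix.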